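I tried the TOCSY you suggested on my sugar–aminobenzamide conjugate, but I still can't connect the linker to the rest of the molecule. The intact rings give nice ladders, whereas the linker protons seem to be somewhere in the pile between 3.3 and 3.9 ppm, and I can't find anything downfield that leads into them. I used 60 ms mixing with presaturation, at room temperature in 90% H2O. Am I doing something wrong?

Probably not. Assuming you made the conjugate by reductive amination, the linker is the former reducing sugar, now an open chain. Its anomeric carbon has become a methylene, so there is no downfield anomeric proton to start a ladder, and its protons belong in that pile. TOCSY also won't carry you into the aromatic ring or across the glycosidic bond, because neither offers a useful proton coupling.

I'd try these in order:

1. Run a multiplicity-edited HSQC. The nitrogen-bearing methylene should stand out near 45 ppm in carbon, well clear of the hydroxymethyl groups at 61 to 64 ppm and opposite in sign to the methines. Its protons usually lie around 3.2 to 3.5 ppm. This is your entry point and the quickest check of the explanation.

2. Make the connections with an HMBC optimized for about 8 Hz. Look from those methylene protons to the nitrogen-bearing aromatic carbon near 150 ppm, and from the next residue's anomeric proton to the linker carbon it is attached to. Try 5 Hz if the peaks are weak.

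3. Walk along the chain with HSQC-TOCSY, using about 20 and 80 ms mixing and reading along the 45 ppm row. Small couplings can stall the transfer, so the ladder may be incomplete. All three experiments are easier in D2O.

4. If you have too little material for those, run a ROESY with 200 to 300 ms mixing. The aromatic proton next to the amine should show a cross peak to the methylene.

Before exchanging into D2O, try using the amine NH as a downfield handle. Exchange with water may be broadening it or letting presaturation wipe it out. Cool to about 5 °C, start around pH 6, and use WATERGATE or excitation sculpting. If it's missing or broad, take 1D spectra in steps up to about pH 10, since this NH can exchange through protonation. With a 2-aminobenzoic acid label the best pH can be above 9, but aminobenzamide may differ, so go by where your signal is sharpest. If it appears in the 1D, repeat the TOCSY at 80 ms, and check the carbon-bound proton shifts against pH 6 before transferring assignments.

If the HSQC shows no methylene near 45 ppm, check the mass. An unreduced glycosylamine is 2 Da lighter.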